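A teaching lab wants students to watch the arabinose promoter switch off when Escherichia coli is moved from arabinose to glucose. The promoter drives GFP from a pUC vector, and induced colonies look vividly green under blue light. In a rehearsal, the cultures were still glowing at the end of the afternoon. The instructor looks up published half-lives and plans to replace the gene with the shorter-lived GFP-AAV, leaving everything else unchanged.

**When do published half-lives mislead?**

They mostly describe plasmid-borne GFP. At a single chromosomal copy, the AAV degradation tag can remove all detectable signal, so the slower ASV is the better start, particularly for mNeonGreen.

**Does that concern apply to this class?**

It does not. A pUC vector provides many gene copies and abundant GFP, much as in the published setting.

**What should the instructor do?**

The instructor should use AAV as planned. Because labs report mixed results, another rehearsal should confirm that the culture starts bright and fades sooner than the untagged version.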